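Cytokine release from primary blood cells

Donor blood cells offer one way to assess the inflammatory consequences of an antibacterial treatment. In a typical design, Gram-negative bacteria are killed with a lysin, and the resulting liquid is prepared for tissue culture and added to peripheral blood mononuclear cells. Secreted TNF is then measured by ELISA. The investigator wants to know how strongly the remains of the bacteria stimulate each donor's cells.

Stimulate the cells with unfiltered lysate. Routine 0.22 µm sterilization can remove the entire stimulus, possibly because lysin binds bacterial fragments into aggregates, and the ELISA would then give false reassurance. Establish sterility by plating 100 µL with the lysin neutralized, requiring no colonies after at least overnight incubation at 37°C. Strengthen the treatment if any appear. Give each donor's cells a filtered portion of the same lysate solely for comparison. This effect has not been widely tested, so that pairing is your check. Where the two disagree, report the unfiltered response.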